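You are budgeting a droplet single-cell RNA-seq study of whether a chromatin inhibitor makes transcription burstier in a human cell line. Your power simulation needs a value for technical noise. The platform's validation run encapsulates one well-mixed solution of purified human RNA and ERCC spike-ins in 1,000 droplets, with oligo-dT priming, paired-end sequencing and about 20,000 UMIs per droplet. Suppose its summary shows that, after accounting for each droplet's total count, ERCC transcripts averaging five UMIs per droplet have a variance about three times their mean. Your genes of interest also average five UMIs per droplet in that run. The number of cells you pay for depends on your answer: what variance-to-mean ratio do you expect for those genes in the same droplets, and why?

Start with what went into the droplets. Every one sampled the same solution, so there is no biological variation. Independent molecules arriving at random give Poisson counts, and capturing a random fraction of them leaves the counts Poisson. A mean of five should therefore come with a variance near five. The spike-ins show about fifteen, so we need to ask whether the cause of that excess also affects your genes.

Could it be droplet size or overall capture efficiency? Those move all transcripts together, and accounting for total counts largely removes them. At 20,000 UMIs, the totals themselves are precise enough to add very little noise.

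Could sequencing errors be creating false UMIs? That would affect human transcripts too, but tripling the ratio requires something like counting each molecule two or three times. Occasional errors would fall well short of that.

Now consider how the molecules differ. ERCC transcripts have short poly(A) tails, roughly two dozen bases, while human messages generally have much longer ones. Uniformly poorer capture would only lower the mean. However, short tails could make oligo-dT priming more sensitive to differences in primer supply or reaction conditions between droplets. The totals, presumably dominated by human RNA, would not correct for that extra sensitivity. Matching the mean count therefore does not guarantee matching noise, and borrowing the spike-in value could make you pay for cells you do not need.

I expect a ratio close to one for your genes, perhaps slightly above, and would simulate Poisson technical noise, although results differ between labs on whether spike-ins are noisier than endogenous genes. I am fairly confident of that forecast, though less sure of the tail explanation, which is only a plausible mechanism. Before paying, make one check using data that already exist: calculate the same adjusted ratio for human genes averaging five UMIs in those thousand droplets.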